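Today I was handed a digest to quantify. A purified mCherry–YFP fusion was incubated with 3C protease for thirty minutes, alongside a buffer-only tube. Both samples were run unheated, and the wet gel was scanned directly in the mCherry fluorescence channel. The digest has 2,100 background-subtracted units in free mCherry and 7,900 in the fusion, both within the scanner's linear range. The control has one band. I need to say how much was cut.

My instinct is to divide product by total, which requires each mCherry to count about the same whether it is free or still attached. Do I have a reason to doubt that?

I would if these numbers came from an anti-mCherry Western. There, the free protein can be badly under-detected relative to the fusion, possibly because it transfers or stays on the membrane poorly, and cleavage can read several times too low. I would then want a blot for the YFP half and a measurement that avoids transfer.

But this scan was taken from the gel itself. Both species were still where they had migrated, and the signal came from the same fluorophore in each, with no membrane or antibody involved. The samples were unheated, as they should be to preserve fluorescence. The readings are linear, and the control shows no product present beforehand.

So the ordinary calculation applies: 2,100/(2,100 + 7,900) = 0.21. I will report about 21% cleavage at thirty minutes, measured by in-gel mCherry fluorescence.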